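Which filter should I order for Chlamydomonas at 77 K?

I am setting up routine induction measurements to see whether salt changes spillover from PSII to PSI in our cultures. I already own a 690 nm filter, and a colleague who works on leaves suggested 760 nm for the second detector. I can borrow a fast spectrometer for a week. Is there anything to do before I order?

Best answer: Scan Fv/Fm against emission wavelength with that spectrometer, and buy the filter that sits at the minimum. Do this for salted and control cells, saving the Fm spectra as well.

PSII fluorescence is far more variable than PSI fluorescence, so the dip marks your cleanest PSI signal. In leaves it lies around 750 nm. Further out, PSI drops faster than PSII's lingering tail, and you increasingly count PSII photons as spillover. That picture rests on a few flowering plants, and your alga's PSI band is bluer, so cover about 710–780 nm and see for yourself.

Even the best filter needs a correction. Calling Fv/Fm R, run a least-squares fit across the dip:

R(λ) = RI + (R690 − RI)(a + bλ)/Fm(λ)

This gives RI, the uncontaminated PSI ratio, and the PSII share γ = (a + bλ)/Fm(λ). Your spillover fraction is (R/R690 − γ)/(1 − γ).

Distrust the answer if the model misses the dip, RI exceeds any observed R, or γ falls outside zero to R/R690. Quote results for γ = 0–0.20 too, widening that range if your fit demands it.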